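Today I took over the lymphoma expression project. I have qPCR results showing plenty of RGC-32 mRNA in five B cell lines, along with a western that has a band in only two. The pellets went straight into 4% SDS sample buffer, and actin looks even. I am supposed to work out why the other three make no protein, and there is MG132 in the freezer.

I don't yet know that they make none. SDS alone can underreport RGC-32, and actin says nothing about its recovery. Before touching the MG132, I'll lyse matched pellets, including a positive line, in sample buffer with and without 300 mM NaCl, then blot equal cell equivalents together. If salt repeatedly uncovers a band that knockdown removes, my question becomes why expression is low, and I'll use salt throughout. The evidence is only qualitative, so I can't predict the gain. If nothing changes, I'll write "undetectable under these conditions."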